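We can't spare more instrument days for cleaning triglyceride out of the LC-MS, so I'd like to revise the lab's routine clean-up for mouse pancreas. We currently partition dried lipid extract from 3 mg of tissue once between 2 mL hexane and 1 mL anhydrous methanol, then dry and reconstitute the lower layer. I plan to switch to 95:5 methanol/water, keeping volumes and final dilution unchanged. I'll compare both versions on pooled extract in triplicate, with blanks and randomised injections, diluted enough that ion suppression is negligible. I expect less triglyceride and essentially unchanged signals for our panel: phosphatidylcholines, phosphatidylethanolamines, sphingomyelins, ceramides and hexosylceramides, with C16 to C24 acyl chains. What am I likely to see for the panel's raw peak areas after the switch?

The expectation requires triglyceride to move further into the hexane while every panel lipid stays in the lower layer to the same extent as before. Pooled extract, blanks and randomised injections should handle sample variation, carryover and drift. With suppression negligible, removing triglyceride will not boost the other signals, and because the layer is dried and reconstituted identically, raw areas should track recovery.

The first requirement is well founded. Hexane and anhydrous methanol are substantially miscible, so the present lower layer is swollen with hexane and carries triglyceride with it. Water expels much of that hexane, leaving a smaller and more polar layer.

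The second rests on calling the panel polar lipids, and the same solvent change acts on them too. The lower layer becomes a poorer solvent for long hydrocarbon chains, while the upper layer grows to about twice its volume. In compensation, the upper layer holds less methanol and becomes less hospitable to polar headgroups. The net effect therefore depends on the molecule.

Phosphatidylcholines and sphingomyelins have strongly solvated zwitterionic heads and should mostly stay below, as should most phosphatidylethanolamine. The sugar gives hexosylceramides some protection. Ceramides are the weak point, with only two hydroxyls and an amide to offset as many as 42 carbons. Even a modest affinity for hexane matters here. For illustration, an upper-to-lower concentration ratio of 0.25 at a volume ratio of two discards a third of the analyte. It then matters whether any ceramide on the panel is polar enough to escape. The C16 species has the same weak headgroup and still carries about 34 carbons, so none can be assumed safe.

The extent and pattern of the loss are empirical matters that this argument cannot settle. Experimental results indicate that 5% water cuts ceramide signal by roughly half or slightly more, without a systematic effect of chain length or saturation. The other panel classes are little affected. This is a narrow evidence base, and inspecting the raw C16 ceramide area beside the C24 area in the planned triplicates will show whether it holds here.

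I would therefore expect triglyceride to drop and phosphatidylcholines, phosphatidylethanolamines, sphingomyelins and hexosylceramides to hold, while ceramide areas fall substantially throughout the range, short species included. With the final dilution unchanged, that is a direct loss of sensitivity.

Add a condition with 2% water, which tends to remove most triglyceride at a smaller cost in ceramide, and adopt the lowest water content that keeps the instrument clean.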